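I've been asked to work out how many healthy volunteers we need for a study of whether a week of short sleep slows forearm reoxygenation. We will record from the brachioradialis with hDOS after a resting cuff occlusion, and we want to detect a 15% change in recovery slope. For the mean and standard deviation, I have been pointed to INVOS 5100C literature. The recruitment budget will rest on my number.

I can't use those inputs. On hDOS, forearm saturation falls and recovers about half as fast as on the INVOS, or slower. Taking 15% of the INVOS mean would overstate our absolute effect, and I can't assume its standard deviation transfers either.

I need values for hDOS with our probe spacing and muscle. At 2.5 cm on lean brachioradialis, recovery is around 1 point per second, making our effect about 0.15 points per second. I'll pilot repeated 3-minute occlusions on our setup, estimate the mean and variability, and calculate recruitment from those.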